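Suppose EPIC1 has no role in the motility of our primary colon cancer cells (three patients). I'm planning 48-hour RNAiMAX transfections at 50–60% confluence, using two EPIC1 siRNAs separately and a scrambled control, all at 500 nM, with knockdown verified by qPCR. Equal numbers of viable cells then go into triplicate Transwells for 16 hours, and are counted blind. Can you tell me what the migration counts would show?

The first thing I notice is the dose, since 500 nM is roughly ten to fifty times what RNAiMAX transfections usually need. That could stress primary cells, slow them or kill some, regardless of sequence. To create a false knockdown effect, though, the stress would have to differ between arms, and the scrambled control gets the same lipid and RNA load. Seeding equal numbers of viable cells removes most of the effect of earlier death or slowed growth, and 16 hours leaves little time for proliferation to distort the counts. Any general stress effect on EPIC1 expression is also shared by the qPCR reference sample. So I would expect this to lower migration in all arms together, which matters mainly if too few cells cross to count.

I take sequence-specific off-target effects more seriously, because the scrambled control cannot match them and a high dose encourages them. One siRNA could repress motility genes through its seed sequence, and could do so in all three patients despite a perfectly good qPCR result. But a convincing false positive would need both independent siRNAs to shift migration similarly, or the scrambled sequence to have a substantial effect of its own. That is possible, but less likely than no clear difference or a disagreement between the two siRNAs, which testing them separately would reveal.

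If EPIC1 has no role in motility, I expect broadly similar counts for both siRNAs and the scrambled control within each patient, despite confirmed knockdown. Baselines may differ considerably between patients, and all three arms may migrate less than untransfected cells would. I would read a drop with only one siRNA, given comparable knockdown, as off-target. Titrating towards 10–25 nM would reduce that chance, but my prediction for the experiment as planned is no consistent reduction in migration.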